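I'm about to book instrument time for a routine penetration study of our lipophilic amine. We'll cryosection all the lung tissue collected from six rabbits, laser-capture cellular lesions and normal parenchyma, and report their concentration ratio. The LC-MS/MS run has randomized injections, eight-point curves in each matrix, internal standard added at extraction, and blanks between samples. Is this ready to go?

Look at where your safeguards start: every one applies at extraction or later. Checks on the end of a procedure can all pass while its beginning loses analyte, and loses more from some specimens than from others.

For you, that leaves drug unaccounted for during cutting and capture, along with any that stays stuck in tissue. Those are probably the reasons why lesions can return a much smaller fraction than lung. Your compound may differ, but you risk reporting poor penetration for a drug that actually favours lesions.

So it isn't quite ready. Each microdissected tissue needs its own benchmark, which means you shouldn't section everything. Keep back parenchyma and lesions, trimmed of surrounding lung, from all six rabbits, and assay them as ordinary homogenates. Work out captured over homogenate concentration for each tissue, then multiply your raw lesion-to-lung ratio by the lung figure divided by the lesion figure.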